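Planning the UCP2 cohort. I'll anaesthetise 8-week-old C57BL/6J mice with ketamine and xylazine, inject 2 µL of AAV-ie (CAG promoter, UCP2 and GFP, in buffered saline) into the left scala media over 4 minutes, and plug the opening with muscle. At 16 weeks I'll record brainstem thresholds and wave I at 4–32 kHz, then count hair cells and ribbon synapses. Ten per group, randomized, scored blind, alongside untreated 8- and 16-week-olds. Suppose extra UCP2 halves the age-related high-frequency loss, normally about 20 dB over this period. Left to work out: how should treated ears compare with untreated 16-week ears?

Treated ears will probably be no better than untreated 16-week ears, and may well be worse, even if UCP2 works.

The expected benefit is only about 10 dB. Entering the adult scala media means breaching the bony wall and the compartment that maintains the endocochlear potential. Mouse endolymph totals well under 1 µL, so 2 µL is several times its volume, delivered quickly as sodium-rich saline. That is likely to rupture membranes and kill outer hair cells, especially basally, where I'm looking for protection. A lasting high-frequency loss of roughly tens of decibels is plausible, with reduced wave I and cell counts. Only the treated group takes this injury, so randomizing and blinding won't remove it, and UCP2 could look useless or toxic.

I'll switch to a smaller, slower injection through the posterior semicircular canal and pilot it for hearing preservation and transduction. I'll add a dose-matched AAV-ie GFP-only group as the main comparator, and record thresholds before surgery and two weeks afterwards to separate procedural loss from later decline.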